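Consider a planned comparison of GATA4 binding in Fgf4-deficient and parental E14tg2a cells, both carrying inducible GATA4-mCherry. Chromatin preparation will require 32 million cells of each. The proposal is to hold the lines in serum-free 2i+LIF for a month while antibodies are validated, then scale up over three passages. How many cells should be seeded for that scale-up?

Seeding S cells and harvesting H defines a fold expansion F = H/S. Keeping one part in d multiplies the stock by F/d, so it shrinks whenever the split is thinner than 1:F.

Assume that F stays constant and every cell is replated. After k passages there are S × F^k cells, so a target N requires S ≥ N/F^k. A supposed F of 4 gives 500,000 cells here. If F were really 2, that seeding would yield only four million.

The weak step is assuming one steady F for both lines. At the bench, these mutants proliferate much more slowly in long-term serum-free 2i+LIF, for unknown reasons and with no firm size or onset. Neither parental counts nor early serum-free counts can be trusted to predict their yield.

Therefore add 10% fetal bovine serum from the outset, a workable though not proven optimal remedy, and calculate S from each line's recent counts. Since serum effects may persist, expose parental controls equally, and withdraw it from both at least one day before induction.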